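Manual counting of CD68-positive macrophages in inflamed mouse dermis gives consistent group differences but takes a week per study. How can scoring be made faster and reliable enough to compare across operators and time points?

I'd move to whole-slide scanning and automated counting in QuPath, which is free, with one locked analysis script. Your existing manual counts give you a ready validation set. Expect several days of setup, then roughly a day of hands-on work per study.

Standardise the staining first, because it often varies more than the scoring. Keep fixation, section thickness, antibody lot, development time and scanner settings constant, and include a section from the same inflamed reference block in every run. Mix groups and time points within batches so that staining drift cannot look like biology.

Scan at 20x and outline the dermis on coded slides, following a written rule that excludes epidermis, follicles, fat, folds and crusts. For DAB, set the stain vectors, detect nuclei on haematoxylin, expand them by about 2 to 3 µm and classify cells by CD68 intensity. For fluorescence, do the same using DAPI. Report positive cells per mm², averaging about three spaced sections per mouse. Also report cells per mm of skin length, since oedema enlarges the dermis and can hide an increase.

Validate on 20 to 30 regions spanning mild to severe inflammation that were not used to tune the script. Have two people count them blind and run the workflow independently. Aim for an absolute-agreement intraclass correlation above about 0.9, and inspect a Bland-Altman plot for undercounting in dense infiltrates. Then freeze the script and software version, and glance over every detection overlay in later studies.

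During validation, also co-stain a few sections per group and time point for Ly6G (clone 1A8). In virus-infected skin, Ly6G-positive cells that are probably not macrophages can express CD68, look mononuclear and accumulate late, though this may not apply to your model. If double-positive cells are rare, CD68 alone will do. Otherwise, score them separately.

If crowded cells will not separate reliably, use percentage CD68-positive area instead. It is usually more reproducible, although it reflects cell size as well as number. Without a scanner, apply the same analysis to eight to ten systematically sampled fields per mouse at fixed exposure. Either way, rerun one completed study to confirm that you recover the known group difference before switching.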